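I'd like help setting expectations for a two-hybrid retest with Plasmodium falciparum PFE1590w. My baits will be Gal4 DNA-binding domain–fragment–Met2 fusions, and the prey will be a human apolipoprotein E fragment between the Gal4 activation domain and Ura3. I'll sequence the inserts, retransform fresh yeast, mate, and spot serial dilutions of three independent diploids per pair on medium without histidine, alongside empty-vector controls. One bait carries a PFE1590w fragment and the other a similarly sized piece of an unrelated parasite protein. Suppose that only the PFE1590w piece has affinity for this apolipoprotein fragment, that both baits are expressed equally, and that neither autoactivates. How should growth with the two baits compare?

Growth without histidine requires the prey to bring the activation domain to the bait at the HIS3 promoter. Any part of either fusion could in principle supply that contact, so the accessory parts deserve a look.

Met2 is meant to select for in-frame, expressed inserts, but it is also a sizeable folded enzyme that could offer a binding surface to an amphipathic apolipoprotein fragment. To erase the contrast, it would have to recruit prey about as well as the parasite fragment does. Both baits carry the same Met2 at the same level, so such binding would appear with the unrelated bait too. Nothing given suggests that it occurs, and the PFE1590w piece is stipulated to have affinity of its own. The same comparison covers contacts between the shared Gal4 and Ura3 portions.

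Met2 and Ura3 could also promote dimerisation or obstruct a binding site. Dimerisation could strengthen an existing interaction, but it would not create one for the unrelated fragment, and the Gal4 DNA-binding domain already dimerises. Obstruction would have to be nearly complete to abolish growth, which is unlikely for a pair being retested in the same format. Neither enzyme supplies histidine.

The remaining concern is background from leaky HIS3 expression and histidine carried over with the cells. This can give a faint film in the densest spots, but it affects both baits alike and fades on dilution. Fresh transformation makes inherited reporter mutations unlikely.

The PFE1590w diploids should therefore grow clearly through several dilutions, while those with the unrelated bait should show little or no growth, resembling the empty-vector controls. Both should grow equally on medium containing histidine. That outcome would support an interaction specific to the PFE1590w fragment in this assay.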